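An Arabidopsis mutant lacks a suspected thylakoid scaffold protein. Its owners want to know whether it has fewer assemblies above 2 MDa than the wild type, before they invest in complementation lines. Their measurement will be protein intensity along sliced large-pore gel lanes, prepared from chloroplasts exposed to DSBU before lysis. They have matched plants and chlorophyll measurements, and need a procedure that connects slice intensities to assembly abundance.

Extract both genotypes with 1% SDS after 1 mM DSBU, and run the gel with SDS in place of Coomassie. The reason follows from how a slice acquires its signal:

Signal ≈ abundance × fraction extracted × fraction remaining assembled × detection response.

Without cross-linking, the fraction remaining assembled is the vulnerable term, which justifies digitonin. Cross-linking protects that term but lowers the fraction extracted. With digitonin, it approaches zero as DSBU rises. Both genotypes could then look depleted whatever their true abundance. Dodecyl maltoside restores little above 2 MDa, and Triton X-100 helps only partly. SDS raises extraction while leaving covalent bridges intact, so it improves the product of the two terms. It also charges the proteins, making the dye unnecessary.

The procedure follows in the same order.

1. Secure the assemblies by incubating chloroplasts, at 0.3 µg chlorophyll per µL, with 1 mM DSBU and 10% DMSO for two hours at room temperature.
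2. Release them with an equal volume of 2% (w/v) SDS containing 50 mM imidazole (pH 7.0), 50 mM NaCl, 2 mM aminocaproic acid and 1 mM EDTA. Allow 20 minutes at room temperature.
3. Remove debris at 20,000 × g for two minutes.
4. Apply dye-free extract corresponding to 20 µg chlorophyll to a large-pore gradient gel.
5. Separate with 0.1% SDS in the cathode buffer, rising from 0 to 100 V in 45 minutes and then to 460 V in 18 hours.

The supporting evidence is modest, and equal recovery between genotypes is not guaranteed. For each, titrate 0.5–5 mM DSBU at constant SDS, scoring summed iBAQ and cross-link counts per target slice instead of stain. A lane without DSBU tests whether the signal depends on cross-linking. Verify that known subunits travel together before comparing genotypes, and quote apparent masses, since native standards may migrate differently.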